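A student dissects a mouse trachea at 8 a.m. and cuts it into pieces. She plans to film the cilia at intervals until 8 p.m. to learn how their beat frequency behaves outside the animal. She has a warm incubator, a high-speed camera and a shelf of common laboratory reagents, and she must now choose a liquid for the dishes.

**What would most people try first, and why does it fail?** They would try saline or phosphate-buffered saline. Beating stops within hours in the first and slows in the second.

**What should she use?** She should use 150 mM NaCl, 4.15 mM KCl and 10 mM glucose at 37.5 °C. This sustains beating for twelve hours without added calcium, magnesium or buffer.

**Will frequency stay constant?** No, it rises by roughly a third with glucose and falls without it. Evidence is limited, so she should measure this drift in untreated pieces.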